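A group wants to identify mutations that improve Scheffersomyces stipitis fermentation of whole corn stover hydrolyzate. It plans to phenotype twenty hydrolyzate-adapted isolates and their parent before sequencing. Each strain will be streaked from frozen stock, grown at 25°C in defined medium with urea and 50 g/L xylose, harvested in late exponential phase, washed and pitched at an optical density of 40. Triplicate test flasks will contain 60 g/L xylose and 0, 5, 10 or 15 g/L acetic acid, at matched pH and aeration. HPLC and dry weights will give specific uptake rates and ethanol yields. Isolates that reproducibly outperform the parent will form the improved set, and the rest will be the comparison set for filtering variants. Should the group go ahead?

The assay should measure xylose fermentation under acetate stress well. Matched pH controls the proportion of undissociated acid, and matched aeration matters because ethanol yield in S. stipitis depends strongly on oxygen supply. Harvesting at a common growth phase limits physiological differences, while dry weights correct for strains whose optical density misrepresents biomass. None of these looks likely to distort the comparison seriously.

The difficulty is that the isolates were adapted to whole hydrolyzate, which also contains substantial glucose, along with furans and phenolics. Glucose is consumed first and represses xylose utilization, so cells must then induce their xylose enzymes with little oxygen, in the presence of acetate and accumulated ethanol. Fermentation can stall at this transition, making it a likely target of adaptation. Cells grown on xylose and pitched densely into xylose arrive fully induced and never face it. Nor do they have to detoxify aldehydes or grow much under stress.

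An isolate with a better sugar transition or greater furan tolerance could therefore look just like its parent. How many would do so is uncertain, but the error would be costly. Such isolates would enter the comparison set, and their beneficial mutations would be filtered out as irrelevant, even when shared with members of the improved set. Replication would only make that misclassification more consistent.

The group should change the classifying test before going ahead. All twenty isolates and the parent should be compared in triplicate in the whole hydrolyzate, at matched pH and aeration and a process-relevant pitch, with HPLC sampling through glucose exhaustion and the xylose phase. The improved and comparison sets should be assigned from ethanol productivity, yield and xylose uptake after glucose is gone.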